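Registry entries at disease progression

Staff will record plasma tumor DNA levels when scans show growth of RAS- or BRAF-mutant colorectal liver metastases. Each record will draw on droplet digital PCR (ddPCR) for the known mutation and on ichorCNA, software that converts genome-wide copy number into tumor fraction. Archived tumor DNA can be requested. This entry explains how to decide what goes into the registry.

1. Sequence low-burden patient plasma and a few healthy plasmas absent from the reference panel. Both are needed because healthy samples may underestimate our floor.
2. Plot ichorCNA against positive ddPCR fractions, viewing those under 5% separately. We cannot borrow a threshold, since scores plateau around 5% in some plasma datasets and keep declining in many.
3. Enter plateau values as "unquantifiable," or use no 5% floor if there is no plateau. Never enter "tumor-free," because plasma containing tumor DNA can score zero.
4. Hold ddPCR negatives that score well above our floor. In this disease some negatives top 5%, plausibly from real tumor DNA, so entering the ddPCR limit could greatly understate burden.
5. Evaluate exp(−300 × nanograms assayed × expected allele fraction). This is the chance of having sampled no mutant copies, so repeat with more DNA if it is appreciable.
6. Check held plasma for the archived tumor's copy number pattern or a second mutation, because rescoring the same reads is not independent evidence. Enter matches as "ddPCR miss supported" and the rest as "unresolved."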